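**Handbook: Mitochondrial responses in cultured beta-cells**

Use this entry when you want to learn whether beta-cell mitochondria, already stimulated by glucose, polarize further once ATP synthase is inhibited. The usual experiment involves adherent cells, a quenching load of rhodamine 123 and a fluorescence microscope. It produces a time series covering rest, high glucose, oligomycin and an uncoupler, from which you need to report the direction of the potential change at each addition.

As mitochondria polarize, they draw dye out of the cytosol. Quenching is supposed to keep their own brightness fixed, so the cell darkens overall. However, they outshine the cytosol at least tenfold, and oligomycin can dim them independently of potential. A whole-cell average cannot distinguish these causes, which makes steps 4 to 6 essential.

1. Incubate with 10 µg/mL dye at 37°C for 30 minutes and wash. This establishes quenching.
2. Image at roughly 0.2 µm per pixel with 60×, NA 1.4 optics to separate the organelles. Capture rest, glucose, oligomycin and lastly 1 µM FCCP.
3. Remove diffuse light with a spatial high-pass filter, so that mitochondria can be followed alone.
4. Draw nuclear regions in the empty areas of a maximum time projection of the filtered frames. Even a briefly intruding mitochondrion would contaminate them.
5. From unfiltered frames, calculate (nucleus − background)/(baseline nucleus − background). Nuclear dye mirrors cytosolic dye, so hyperpolarization lowers this ratio. Verify that FCCP increases it.
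6. Plot it beside the mitochondrial and whole-cell signals. If only those two decrease, do not report hyperpolarization. If nuclei are unresolved, leave the oligomycin response unassigned.
7. Confirm with nonquenching TMRM, which escapes this artifact. Allow 2–3 hours in 7.5 nM TMRM with a bis-oxonol plasma membrane probe and 1 µM each of tetraphenylborate and zosuquidar, maintaining them throughout.
8. Calibrate at the end of that run, since intensity alone is not voltage. Record 20 minutes of decay under valinomycin, antimycin and oligomycin, step potassium to 80 mM, and fully depolarize with paraformaldehyde and gramicidin in high potassium. Fit a kinetic redistribution model using measured mitochondrial volume fraction and dye binding.

Nuclear ratios are semiquantitative and vary with mitochondrial content and initial potential. The artifact is established only in insulinoma cells, so use step 6 to test primary cultures.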